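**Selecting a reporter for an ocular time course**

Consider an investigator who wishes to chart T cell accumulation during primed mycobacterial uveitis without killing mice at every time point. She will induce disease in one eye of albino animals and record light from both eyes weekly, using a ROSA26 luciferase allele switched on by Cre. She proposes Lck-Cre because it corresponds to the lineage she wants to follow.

Choosing by lineage has a known exception in this model. During the early neutrophil influx, S100A8-Cre does not reliably distinguish the diseased eye in a live animal, so that phase is imaged with the general myeloid driver LysM-Cre. This investigator's target is the T cell, for which Lck-Cre works, and a myeloid driver would report the wrong population.

She should therefore cross Lck-Cre to the reporter, collect baseline images, and track the injected eye's relative signal against the untouched eye and primed sham animals in the ordinary way.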